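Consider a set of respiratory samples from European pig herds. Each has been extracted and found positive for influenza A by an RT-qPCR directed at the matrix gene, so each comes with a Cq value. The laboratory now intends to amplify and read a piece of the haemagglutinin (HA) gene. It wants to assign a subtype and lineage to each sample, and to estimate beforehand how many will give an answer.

A read requires both enough template and primers that extend on it. Approximately,

yield = Σ (lineage's share × chance of enough template × chance of priming that lineage).

Cq measures the conserved matrix gene, so it informs only the middle factor. HA varies far more, and swine lineages have evolved apart from the avian viruses on which universal primers are mainly validated. The last factor can therefore be small enough to lose most swabs, however strong. Extra degeneracy divides the primer among more variants, most of which fit poorly. But the sum has only a few terms, so each can be raised separately.

1. Identify the terms by aligning recent regional sequences separately for avian-like H1, human-like H1, pandemic H1 and H3. Other regions, hosts and years require new alignments.
2. Maximise priming with one pair per lineage, closely matched at the 3′ ends and barely degenerate. Reposition poor fits. Bracket the cleavage site with a product of about 180–230 bases.
3. Since a sample's lineage is unknown, mix all pairs in one-step RT-PCR at 0.2 µM per primer.
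4. Subject to the kit's requirements, apply 48°C for 30 minutes, 94°C for 2 minutes, 45 cycles (94°C for 30 seconds, 55°C for 30 seconds, 68°C for 40 seconds), and 68°C for 2 minutes.
5. Sequence the gel-purified product and match it to references, which resolves lineages but not fine clades.

Template now becomes limiting, so overall

expected reads ≈ 0.9 × (samples below Cq 30) + (samples above) ÷ 6.

The coefficients are tentative, and mismatch is a likely explanation rather than a proven one, so calibrate with a pilot spanning all lineages. A strong sample that amplifies another segment but not HA points back to priming.

Lineage-specific multiplex RT-qPCR needs less template and should come first when labels suffice. It too depends on fit, so cross-check a subset, sequence its dropouts and update it.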